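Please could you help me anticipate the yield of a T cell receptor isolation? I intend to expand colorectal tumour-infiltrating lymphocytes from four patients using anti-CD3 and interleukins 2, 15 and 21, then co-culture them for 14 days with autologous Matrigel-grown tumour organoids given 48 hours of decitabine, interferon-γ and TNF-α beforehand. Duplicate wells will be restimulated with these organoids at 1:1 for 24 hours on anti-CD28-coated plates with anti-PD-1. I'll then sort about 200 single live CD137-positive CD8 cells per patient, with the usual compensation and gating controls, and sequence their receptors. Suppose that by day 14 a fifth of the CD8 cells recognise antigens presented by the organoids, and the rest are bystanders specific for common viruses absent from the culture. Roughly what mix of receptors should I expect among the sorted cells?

CD137 rises on CD8 cells mainly after T cell receptor engagement, peaking at around 24 hours. Anti-CD28 and anti-PD-1 strengthen that signal but do little without it, and activation from the initial anti-CD3 will have subsided after two weeks. Cytokines, especially IL-15, can induce some CD137 without antigen, so could bystanders crowd your gate? They outnumber reactive cells only four to one, so they would need to turn positive at a quarter of the reactive cells' rate to make up half the sort. Their background should be far lower.

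As a rough estimate, if 30 to 70% of reactive cells and 1 to 2% of bystanders become positive, these contribute 6 to 14% and about 1 to 2% of CD8 cells respectively. You should therefore expect roughly 80 to 95% of sorted cells, or 160 to 190 per patient before sequencing losses, to carry organoid-reactive receptors. These will probably fall into a few expanded clonotypes with a tail of rarer ones, alongside a small minority of virus-specific receptors.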